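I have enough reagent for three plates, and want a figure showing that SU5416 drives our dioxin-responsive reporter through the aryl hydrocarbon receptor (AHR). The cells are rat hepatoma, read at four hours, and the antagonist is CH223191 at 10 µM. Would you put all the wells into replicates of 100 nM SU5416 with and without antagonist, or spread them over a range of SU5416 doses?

A single pair of concentrations stakes everything on the blocker winning at that point. Outnumbering the activator doesn't ensure this, because a potent ligand may be saturating, and some ligands resist a given antagonist across their range. Extra replicates would only measure the failure more precisely. You could get two nearly equal bars, and appear to have disproved a dependence that is real.

Spread the wells. SU5416 can largely escape CH223191 in short hepatoma assays even though it requires AHR, so expect the combination at 100 nM to sit near agonist alone. Why is unknown, and not every lab finds the same, so let your plates check it.

Run SU5416 from 100 nM down to below its EC50, remembering that some cells respond under 1 nM. Test each dose with and without antagonist, and treat 1 nM TCDD likewise. Inhibition confined to low doses suggests that higher ones outcompete the blocker. Little shift anywhere, with TCDD inhibited, points to ligand selectivity. If blockade is weak, save your last plate for AHR-deficient cells and their matched controls, and build the figure on those.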